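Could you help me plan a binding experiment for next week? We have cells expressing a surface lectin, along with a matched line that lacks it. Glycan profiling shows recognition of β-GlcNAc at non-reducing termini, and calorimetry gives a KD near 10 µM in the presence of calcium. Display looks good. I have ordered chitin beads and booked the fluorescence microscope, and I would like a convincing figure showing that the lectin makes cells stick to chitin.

Spend most of your preparation time on a limited chitinase treatment of those beads. Although chitin is made of GlcNAc, your lectin sees only one terminal residue per chain, and that residue may be inaccessible. Without several reachable ends beneath a cell, you get no help from avidity and could obtain a completely negative picture.

First, wash the beads out of their storage liquid and hold back an untreated portion. Incubate the others with a blend of endo- and exochitinases, such as the *Trichoderma viride* preparation, to open new ends. I have no validated dose, so explore 0.1–1 mg/mL at 25 °C and pH 6, taking samples at 15, 60 and 240 minutes. Wash each extensively, as even micromolar GlcNAc or diacetylchitobiose can compete.

Next, label both cell lines fluorescently and suspend them in binding medium with 10 mM CaCl₂. Combine each with treated and untreated beads at a cell-to-bead ratio of 3:1. Take 200 µL, add 1 mL medium, invert, and incubate for two minutes. Invert once more, give the beads ten seconds to settle, and discard the supernatant. Perform that wash a second time.

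Image about ten equivalent fields for each pairing. Report attached/(attached + free), stating that cells lost in the washes are not counted. For the figure, use the least digestion that leaves whole beads and clearly separates the lines. Show all four pairings, of which only lectin cells on treated beads should be well coated.

Include a tube with free GlcNAc to test specificity. If cells clump together, do not count that as bead binding, and see whether 25 mM EDTA disperses them in a spare aliquot.

This approach rests on short assays with one lectin and one supplier's beads, without direct measurement of exposed ends. Your untreated panels will show whether it matters in your system.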